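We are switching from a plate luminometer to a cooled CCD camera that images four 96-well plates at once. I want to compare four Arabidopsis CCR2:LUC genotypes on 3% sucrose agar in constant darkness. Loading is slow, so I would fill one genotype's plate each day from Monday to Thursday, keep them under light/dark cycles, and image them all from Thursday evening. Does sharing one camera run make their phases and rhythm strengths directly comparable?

No, because the plates will have spent three, two, one and zero cycles in the wells. Those cycles affect the seedlings whichever detector you use. Monday's genotype could peak about three hours late, damp sooner and lose something like a quarter of its fits through waiting alone.

Keep everything entraining on growth plates, and get help to load it all late on Thursday, at about six days old. Start the camera at dusk. If you must work alone, do smaller runs containing all four genotypes, each with its own sowing date.

Extract a trace for every seedling, including those that barely oscillate, and fit a shared window of at least three cycles by FFT nonlinear least squares. Report what percentage fail. For strength, set their relative amplitude error (RAE) to 1 and use (sum of fitted RAEs + number of failures) / total seedlings. Leaving them out flatters weak genotypes.

These effect sizes have only single-laboratory support. You can check them by imaging one genotype, at one age, after each of the four waits.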